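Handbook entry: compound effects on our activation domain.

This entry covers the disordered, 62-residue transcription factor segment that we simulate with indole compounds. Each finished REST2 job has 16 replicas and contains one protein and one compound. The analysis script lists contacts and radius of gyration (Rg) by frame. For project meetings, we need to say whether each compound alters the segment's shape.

1. Run a compound-free (apo) job with identical settings and similar length. Unbound frames can look converged yet sit about 1 Å above apo, mimicking compaction.
2. Report Rg(bound) − Rg(apo), adding blocking errors in quadrature, because this measures change from the protein alone.
3. Check unbound frames against apo, since the offset is not known in advance. A mismatch rivalling the bound–unbound gap disqualifies that gap as evidence.
4. Compare bound and apo maps of Rg against helicity, because compact helical conformations can accumulate at constant mean size.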